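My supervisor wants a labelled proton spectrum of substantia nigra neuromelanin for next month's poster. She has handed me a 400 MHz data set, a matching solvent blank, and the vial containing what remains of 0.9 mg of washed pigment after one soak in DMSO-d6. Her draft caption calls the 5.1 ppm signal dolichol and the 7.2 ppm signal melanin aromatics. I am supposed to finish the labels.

First extracts collect loosely bound compounds from the entire solid, while roughly 95% of the pigment stays undissolved. Minor passengers thus resemble pigment signals, and no blank catches them.

Before labelling, I'll give that same solid three further 48-hour extractions, each very slowly stirred in 0.7 mL of fresh DMSO-d6, skipping sonication. Every supernatant gets the same water-suppressed, 8,000-scan acquisition. DOSY will then flag anything diffusing faster than the 5.1 ppm peak. Only lasting, slowly diffusing signals earn pigment labels. Her 7.2 ppm peak will probably vanish, taking the melanin label with it.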